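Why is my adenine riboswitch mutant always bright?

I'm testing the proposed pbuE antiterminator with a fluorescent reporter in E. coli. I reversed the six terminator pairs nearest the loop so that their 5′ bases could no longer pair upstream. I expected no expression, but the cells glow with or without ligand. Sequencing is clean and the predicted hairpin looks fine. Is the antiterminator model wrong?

Best answer: You may have broken the terminator. Reversing just four loop-end pairs can cause leakage despite full complementarity and unchanged GC content and U-tract. Predicted stability cannot exclude this.

Go back and add reversals one pair at a time from each end of the shared segment. Test every version, including wild type, with the aptamer and upstream antiterminator strand removed too. Interpret only mutants that still terminate normally there, and look for the smallest that locks the full switch off. Two or three reversals may suffice, though your hairpin's tolerance could differ.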